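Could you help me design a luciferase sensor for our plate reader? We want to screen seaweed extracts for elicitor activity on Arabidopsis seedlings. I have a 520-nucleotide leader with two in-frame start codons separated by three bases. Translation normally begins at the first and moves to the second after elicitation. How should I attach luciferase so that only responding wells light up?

Keep the whole leader and begin luciferase at the second start. Make three changes together: give the first start a strong, adenine-rich Kozak context, insert 15 spacer nucleotides between the starts, and add one base to shift the frame. Your gap becomes 19 bases.

A frameshift alone leaves resting wells glowing, because some ribosomes scan past the first start. Context or spacer alone may also leak, while induction can survive both. Evidence comes from one leader, so compare the combination with each single change in mock and elicited wells.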